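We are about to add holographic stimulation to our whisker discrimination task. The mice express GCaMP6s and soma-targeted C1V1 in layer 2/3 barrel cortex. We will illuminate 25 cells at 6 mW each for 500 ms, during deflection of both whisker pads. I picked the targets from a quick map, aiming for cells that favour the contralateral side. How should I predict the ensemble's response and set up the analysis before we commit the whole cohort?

The most important step is to split those 25 cells by class before averaging. Touch recruits strong inhibition, but its net effect is selective. Discounting every target underestimates well-driven cells, while plain addition overestimates the rest.

1. Classify cells on separate mapping trials. Find side preference from the area under the ROC curve (AUC) for contralateral versus ipsilateral deflection. Compute another AUC for stimulus versus blank, and express responsiveness as 2 × AUC − 1. Expect little suppression at high scores and substantial suppression near or below zero.

2. Count your tuned targets. Expect only around one imaged cell in seven to prefer the contralateral side, and fewer to respond strongly to light too. Your ensemble may be mostly untuned, so allow for extra fields.

3. Measure each class's mean response to light alone, P, and bilateral deflection alone, S.

4. Predict P + S for well-driven contralateral cells. Predict P + S − D for untuned and ipsilateral cells, initially setting D to 0.1 ΔF/F. If P is 0.50, driven cells with S = 0.30 should reach 0.80, while silent cells should drop to 0.40.

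5. Run a pilot interleaving light, whisker, combined and blank trials. From the combined response C, calculate D = P + S − C per class and session. Until then, plan sample sizes with a standard deviation for D of 0.07–0.11 across target groups, and repeat the power calculation for a smaller D.

6. Check that D approaches zero as responsiveness rises. Across sessions, also plot C − P against the sensory response of responsive, non-targeted neurons, expecting a downward trend. Those neighbours are not an unaffected control, since photostimulation can remove about a fifth of their sensory response.

These starting values have limited support, so let your pilot overrule them. Recalibrate if you change power or timing, as D may depend on P. Additive fluorescence also does not prove that spikes add linearly or that tuned cells escape inhibition.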